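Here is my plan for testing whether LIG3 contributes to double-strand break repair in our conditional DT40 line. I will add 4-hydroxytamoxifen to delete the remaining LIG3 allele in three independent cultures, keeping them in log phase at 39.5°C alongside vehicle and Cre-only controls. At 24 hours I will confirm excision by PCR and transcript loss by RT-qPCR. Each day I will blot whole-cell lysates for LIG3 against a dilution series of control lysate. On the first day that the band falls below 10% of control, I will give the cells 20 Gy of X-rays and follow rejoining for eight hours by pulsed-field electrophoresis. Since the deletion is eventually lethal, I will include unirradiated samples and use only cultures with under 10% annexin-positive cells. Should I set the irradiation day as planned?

Your rule needs the band to fade while the cells are still healthy, and a small amount of experimental evidence points to a difficulty that your plan would not lead you to predict. After LIG3 deletion in DT40, ligation activity can be nearly gone within two to three days, yet the band can linger beyond the onset of apoptosis around day 4. Waiting for 10% could leave you no usable cultures. The cause is unknown, and not every laboratory finds this, so test it in one pilot deletion.

Follow the band, annexin and plasmid joining daily for five days, adding day 3.5. For joining, give 1 µg of dialysed whole-cell extract one hour at 25°C with 50 ng of cohesive-ended linear plasmid. Use 20 µl containing 20 mM HEPES at pH 7.5, 80 mM KCl, 10 mM MgCl2 and 1 mM each of ATP and DTT, conditions found to report mostly LIG3. Quantify gel products against dilutions of control extract.

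Replace the blot threshold with the time when joining is minimal and annexin remains under 10%, likely days 3 to 3.5. Normal cellular rejoining then could still reflect cover by LIG4 and LIG1.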